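How does something that works come to be recorded as a failure? I've been reading about peptide coatings that guide enamel repair. Tested in a very concentrated mineral bath, a good coating can look no better than bare tooth, probably because uncontrolled precipitation buries both in jumbled crystals. A slower medium reveals the difference.

Then there are pseudomonads that seem not to mutate under a customary large dose of ultraviolet light, yet respond strongly to a small one. Probably too few survive the large dose for the mutants to show. I see no common mechanism, but each test is run beyond the range where the effect is visible.

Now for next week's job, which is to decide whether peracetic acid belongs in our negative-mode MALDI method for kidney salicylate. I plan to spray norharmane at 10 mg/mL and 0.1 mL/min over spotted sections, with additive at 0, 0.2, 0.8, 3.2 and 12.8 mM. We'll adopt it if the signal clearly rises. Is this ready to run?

My verdict also depends on which strengths I happen to sample, and more can mean less. The 12.8 mM spray is my concentrated bath or heavy irradiation, and salicylate intensity is my ordered enamel or mutant count. But simply going much gentler won't rescue me, because around 1 mM the additive does little. The established gain is near 5 mM, and by 10 mM signal is below plain matrix. Everything would rest on 3.2 mM, whose performance is unknown, so I might discard a twofold improvement.

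A window that narrow needs small steps, and I'm changing the series to 0, 2, 3.5, 5 and 7 mM. I'll use triplicate droplets of 1 mM salicylate on untreated kidney and compare intensity at m/z 137.02. Since small, uniform crystals accompany the gain and probably help produce it, I'll also book the polarizing microscope. The winner must beat the scatter and coat the tissue finely and evenly.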